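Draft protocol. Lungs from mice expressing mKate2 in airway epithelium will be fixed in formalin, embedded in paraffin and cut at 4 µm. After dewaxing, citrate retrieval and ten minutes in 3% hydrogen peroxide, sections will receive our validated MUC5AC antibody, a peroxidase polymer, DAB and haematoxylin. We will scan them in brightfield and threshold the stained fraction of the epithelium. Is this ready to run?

Comments. The obvious worry is the tissue's own peroxidase, but the peroxide step deals with that.

Less obviously, a stain is being measured in tissue that already contains a label. Labels can outlast harsh processing, and they add to a measurement whenever the detector responds to them. mKate2 can remain fluorescent after formalin, embedding and dewaxing, so through Texas Red filters it would be expected to enlarge an Alexa Fluor 594 area.

That requires fluorescence imaging, however. This scanner records light absorbed by a brown deposit, and surviving mKate2 makes no such deposit. The protocol can run as written.

1. Stain the sections together, with the customary no-primary control.
2. Scan under constant illumination.
3. Separate DAB from haematoxylin, apply one threshold throughout, and report the stained fraction.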